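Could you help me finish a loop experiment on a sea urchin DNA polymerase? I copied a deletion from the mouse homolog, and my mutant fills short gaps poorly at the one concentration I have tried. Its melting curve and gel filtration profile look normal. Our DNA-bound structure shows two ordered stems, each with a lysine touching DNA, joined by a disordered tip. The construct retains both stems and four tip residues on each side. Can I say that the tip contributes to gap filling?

Titrate your existing mutant alongside wild type, because the size of the defect is the main thing you still need.

Borrowed deletions become misleading when an endpoint removes a hinge residue that positions DNA. The loss of one contact then gets credited to the entire loop, and it takes a narrower deletion, an add-back and an alanine mutant to sort that out. Your construct keeps both stems and their lysines, with residues to spare. It already tests the flexible interior, so go ahead with the two proteins you have.

Prepare dilutions spanning about a thousandfold, and hold DNA, nucleotides, magnesium and reaction time constant. Plot the fraction of gaps filled against enzyme concentration. Pick a conversion below the plateau that both proteins reach, and divide the mutant concentration by the wild-type concentration at that point. Repeat with independent preparations.

If the mutant consistently requires more enzyme, your folding checks support the ordinary conclusion that the tip probably contributes to gap filling. Report the ratio, and keep the claim to this enzyme and substrate.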